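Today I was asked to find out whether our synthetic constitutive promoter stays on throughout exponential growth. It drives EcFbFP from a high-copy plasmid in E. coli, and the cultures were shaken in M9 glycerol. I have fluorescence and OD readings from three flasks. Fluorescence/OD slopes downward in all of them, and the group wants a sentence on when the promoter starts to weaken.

I can't call this weakening yet. Strongly expressed EcFbFP can lose fluorescence/OD in minimal medium, especially glycerol, while the promoter holds steady. Degradation is partly responsible, and flavin shortage is an unproven second cause. I'll swap in iLOV and build a YFP benchmark with the same promoter, vector and host. I'll grow them aerobically in M9 glycerol beside the original, subtract the fluorescence/OD of nonexpressing cells, and compare trends where ln(OD) is linear. I'll blame the promoter only if YFP falls too, and keep iLOV if it follows YFP.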